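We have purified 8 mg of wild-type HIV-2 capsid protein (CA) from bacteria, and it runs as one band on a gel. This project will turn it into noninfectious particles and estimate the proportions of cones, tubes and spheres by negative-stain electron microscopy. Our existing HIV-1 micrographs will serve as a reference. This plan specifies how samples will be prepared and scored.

All primary reactions will use 1 M potassium glutamate, because the anion determines whether HIV-2 CA assembles. Glutamate gives turbidity within minutes, whereas NaCl fails even at 3 M with inositol hexakisphosphate (IP6). We will hold the pH at 7.0 for cones and tubes, since the acidity used for HIV-1 cones would give mostly spheres.

Reactions will also contain 50 mM potassium HEPES, 1 mM IP6 and 200 µM CA, added last. We will follow absorbance at 350 nm against a protein-free blank for one hour at 37 °C, then stain unpelleted material with 2% uranyl acetate.

Only ordered particles will count as assembly, because aggregates also scatter light. We will classify at least 50 particles across several grid positions and leave small differences uninterpreted, as deposition is uneven. If cones are scarce, we will raise CA toward 500 µM at unchanged pH.

The supporting evidence is narrow and laboratories' results are mixed, so a parallel NaCl reaction will test the anion effect in our preparation.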